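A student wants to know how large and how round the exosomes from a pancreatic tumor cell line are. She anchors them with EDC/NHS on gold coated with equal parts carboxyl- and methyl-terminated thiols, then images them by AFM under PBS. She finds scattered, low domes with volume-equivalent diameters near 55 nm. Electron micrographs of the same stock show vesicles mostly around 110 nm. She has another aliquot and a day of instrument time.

Such images arise after a surface has captured some vesicles and deformed them, so they describe both sample and support.

**1. Can flattening alone explain her small diameters?**

No. The estimate (D²H)^(1/3), from tip-corrected diameter D and height H, already allows for flattening at constant volume. Half the diameter means one eighth of the volume. Together with sparse coverage, that suggests rupture or selective capture, which arithmetic cannot undo.

**2. What should she do with the remaining aliquot?**

She should use cleaved mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, followed by exosomes in amine-free buffer. Each incubation lasts 30 minutes and ends with a PBS rinse. Although a polycation sounds harsher, this surface tends to hold more vesicles and flatten them less.

**3. How will she know whether it worked?**

Support for the switch is thin, so she should measure about 100 particles, check that sizes approach the micrograph values, and plot H/D against size to detect greater flattening of large vesicles. Even a good result gives only their immobilized shape.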